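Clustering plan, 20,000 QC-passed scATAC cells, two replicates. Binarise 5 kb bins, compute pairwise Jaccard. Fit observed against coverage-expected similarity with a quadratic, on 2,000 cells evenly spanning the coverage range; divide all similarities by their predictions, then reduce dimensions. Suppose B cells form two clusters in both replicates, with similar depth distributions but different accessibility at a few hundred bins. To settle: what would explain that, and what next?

The most likely explanation is two real B cell subsets or states, such as naive and memory or resting and activated cells. The next step is to identify them from the differential bins.

Could fitting the correction on only 2,000 cells have distorted the similarities enough to create the split? That would require the curve to be poorly determined or extrapolated to depths it never saw. Neither applies. The subset supplies about two million pairs, albeit not independent ones, to estimate three coefficients, and it spans the whole coverage range. Fitting all 20,000 cells would give essentially the same curve.

Any remaining error would also be a smooth function of coverage, so it would sort cells by depth. These clusters have similar depth distributions and receive essentially the same correction. They differ at specific bins, and both appear in each replicate, which argues against a preparation-specific effect. The fit can stay as it is.

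Next steps:

1. Pool reads by cluster and replicate, and call peaks to resolve the 5 kb bins into individual regulatory elements.
2. Rank peaks by the size and consistency of their differences across replicates. Treat significance values as descriptive, since the same data defined the clusters.
3. Link peaks to nearby genes and examine markers suited to the species and tissue. In human samples, IGHD, TCL1A and FCER2 would suggest naive cells, while CD27 and TNFRSF13B would suggest memory cells.
4. Test motif enrichment against GC-matched accessible peaks. AP-1 and NF-κB motifs would point towards activation or antigen experience.
5. Compare gene activity scores with an annotated expression reference, then confirm the proposed identities by flow cytometry or by profiling sorted populations.

Carry both clusters forward as B cell subpopulations, and name them once the markers and motifs agree.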